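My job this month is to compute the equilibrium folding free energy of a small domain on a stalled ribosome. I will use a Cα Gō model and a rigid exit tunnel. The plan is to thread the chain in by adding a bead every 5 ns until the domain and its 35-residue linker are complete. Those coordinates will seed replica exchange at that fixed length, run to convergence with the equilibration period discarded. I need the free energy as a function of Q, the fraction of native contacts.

A bead every 5 ns catches my eye, because growing a Gō chain too quickly inside a tunnel inflates Q during synthesis. If I were reporting contacts as the chain lengthens, I would need slower growth.

Here, though, growth only supplies starting coordinates. Every number I report comes from converged sampling at a fixed length, and that distribution does not depend on which contacts the chain started with. Slower threading would cost time and give the same free energy. I will keep 5 ns per bead and spend the allocation on replica exchange.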